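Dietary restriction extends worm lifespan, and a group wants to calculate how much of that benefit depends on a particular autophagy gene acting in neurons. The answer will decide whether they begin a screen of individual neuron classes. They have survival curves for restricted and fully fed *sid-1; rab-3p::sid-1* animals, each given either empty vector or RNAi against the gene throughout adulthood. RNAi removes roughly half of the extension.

Let B be the gain in mean lifespan from restriction on empty vector, and R the gain on RNAi. The fraction lost is F = (B − R)/B.

That loss arises in every cell the transgene makes responsive during life. Because *rab-3* transgenes can become active in the intestine from about adult day 5, F = N + G + X, where N is the neuronal contribution, G the gut contribution and X their interaction. One measurement cannot determine three terms. Intestinal autophagy knockdown can cost restricted worms roughly a tenth to a fifth of their lifespan, so G could plausibly be all of F. Its actual size is unmeasured, and late expression is documented in few lines.

To constrain G, measure silencing of an intestinal fluorescent reporter in this strain on days 5, 10 and later, under both diets, beside RNAi-competent and unrescued controls. Then repeat the four survival curves with *nhx-2p::rde-1* rescue, verifying knockdown. Do not subtract the two fractions, because knockdown strength and timing differ.

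Start the screen if silencing stays neuronal or intestinal knockdown spares the benefit. Otherwise, F describes neurons, intestine or both.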